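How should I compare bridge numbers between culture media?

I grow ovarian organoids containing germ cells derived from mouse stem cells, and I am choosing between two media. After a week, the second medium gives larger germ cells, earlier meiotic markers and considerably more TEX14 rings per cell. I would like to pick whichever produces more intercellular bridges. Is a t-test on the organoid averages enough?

The best answer is to recount first, because your second medium may simply mature bridges faster. In fetal mouse ovaries, TEX14 coverage climbs from roughly half of bridges to most as they age. That is unconfirmed in organoids, so check yours by adding RacGAP. Without viewing TEX14, count RacGAP rings joining two germ cells, verifying their positions in three dimensions. Compare that count per germ cell between media. Then report the fraction with partial or complete TEX14 separately as maturity. Counting only double-positive rings would still penalize the slower culture.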